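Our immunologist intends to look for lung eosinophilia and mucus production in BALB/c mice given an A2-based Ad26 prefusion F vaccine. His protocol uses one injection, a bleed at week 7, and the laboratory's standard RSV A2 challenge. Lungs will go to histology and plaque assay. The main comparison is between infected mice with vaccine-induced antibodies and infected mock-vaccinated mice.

The first of those groups is likely to be nearly empty, because seropositive BALB/c mice rarely have lung breakthrough after a standard A2 challenge. More virus is a poor bet. In cotton rats, a tenfold increase produces almost no additional breakthrough and tends to add alveolitis in vaccinated and control animals.

The combination that succeeds in cotton rats is 2×10⁵ to 6×10⁵ vaccine particles, preferably the lower amount, followed by 10⁵ pfu of RSV B Wash 18537. It has yet to be shown to work in mice, so he needs a small trial run.

He should find a dose of a single lot that leaves a few mice seronegative while most convert. After the week 7 bleed, he should randomize them to 10⁵ pfu of A2 or B Wash, with mock-vaccinated mice for each strain to confirm infection. Five days later, he should count those with both antibodies and culturable lung virus.

I would hold the main order until then. If A2 often breaks through at that dose, he keeps it. If B Wash alone does, he uses B Wash and divides his target number by that fraction to get the group size.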